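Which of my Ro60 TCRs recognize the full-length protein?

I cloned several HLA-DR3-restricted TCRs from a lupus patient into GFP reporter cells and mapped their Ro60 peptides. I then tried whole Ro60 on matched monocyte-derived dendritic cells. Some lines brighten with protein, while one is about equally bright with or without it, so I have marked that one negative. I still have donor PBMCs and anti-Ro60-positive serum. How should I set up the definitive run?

Don't mark that line negative yet. Dendritic cells express Ro60, so your no-protein wells may already contain its epitope. A real Ro60 TCR could be switched on there and show hardly any fold increase. The key additions are HLA blockade on unloaded cells and a second, weaker presenter.

1. Prepare dendritic cells plus monocytes or PBMCs from the same donor. Dendritic cells should be most sensitive, but the others may have baselines low enough to reveal dependence on added Ro60.
2. Purify IgG from high-titer patient serum and preincubate it with Ro60 for an hour. Start at final concentrations of 2 µg/mL protein and 20 µg/mL IgG, and titrate at that ratio. Complexes can greatly reduce the antigen needed.
3. Lay out reporter alone, unloaded presenters, free Ro60, patient IgG alone, Ro60 with healthy IgG, complexes, cognate peptide and an irrelevant TCR.
4. Load the dendritic cells during overnight LPS maturation.
5. Treat **both unloaded and complex-loaded presenters** with anti-DR or isotype, each at 10 µg/mL.
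6. Incubate 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs.
7. Using percent GFP-positive cells, subtract unloaded from loaded. Then, within the unloaded wells, subtract anti-DR from isotype. Do this for every TCR and presenter, setting cutoffs from your replicates and the irrelevant TCR.

A blockable gain with loading means the added protein was processed and recognized. If blockade lowers your bright line's baseline, suspect endogenous presentation, keep the TCR and read its protein response on the quieter cells. If it glows without presenters, suspect tonic signaling. Only consider a peptide-only epitope cryptic when baselines are low and the complexes work for another reporter.

Few TCRs have been examined this way, so the frequency of this behavior is unknown. Blockade also leaves alloreactivity and cross-reactivity open. Before claiming an endogenous source, try more donors who share only the restricting allele, and knock down Ro60 in the presenters.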